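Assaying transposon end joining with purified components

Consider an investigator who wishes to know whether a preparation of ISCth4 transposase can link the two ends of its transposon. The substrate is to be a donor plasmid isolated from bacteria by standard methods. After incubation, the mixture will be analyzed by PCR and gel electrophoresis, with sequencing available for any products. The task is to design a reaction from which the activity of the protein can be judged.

The telling detail is that plasmid isolated from bacteria is mostly supercoiled. ISCth4 transposase joins ends into a Figure-eight intermediate on linear donor, whereas the same plasmid gives no detectable junction when supercoiled. The customary substrate can thus conceal an active enzyme, and the remedy is to linearize it beforehand.

The mechanism remains uncertain. Supercoiling may impede the bending needed to place an end in the active site. Alternatively, opening the circle may permit enzyme loading or end alignment. A cut serves in either case.

The donor is cut at one site, remote from the ends, their flanks and the segment to be amplified. ScaI is suitable for a pUC19 derivative with a single such site. A workable, though not necessarily optimal, reaction contains 500 ng of linear donor, 500 nM transposase and 5 mM magnesium acetate in 100 μl, held for 18 hours at 37°C. One negative control pairs active enzyme with linear one-end donor. A second pairs inactive enzyme with linear two-end donor.

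Because yields are low, 5 μl of stopped reaction is amplified for 35 cycles with primers directed outward through the ends. The expected length is the sum of the two primer-to-end distances and a short spacer. Bands of other lengths arise without joining. The correct band is cloned, and roughly two dozen colonies are sequenced, since genuine junctions may be a minority. Their spacers are then matched to the donor flanks.

The advantage of cutting is established for one enzyme, one donor and one cut site in vitro, and supercoiled donor may still support joining below the detection limit. A transposase that already yields enough verified product from supercoiled donor needs no change. Nor does the rule apply to integration, in which ISCth4 inserts preformed junctions much faster into supercoiled target. For ISCth4, therefore, leave the integration target supercoiled and cut the end-joining donor.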